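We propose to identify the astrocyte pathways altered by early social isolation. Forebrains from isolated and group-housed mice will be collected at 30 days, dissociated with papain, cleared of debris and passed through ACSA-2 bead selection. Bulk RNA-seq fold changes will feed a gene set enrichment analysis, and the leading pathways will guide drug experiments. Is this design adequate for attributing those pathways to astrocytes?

Attribution requires a purity check first. Limited data show that such juvenile eluates can be about one-third positive for the oligodendroglial marker O4, so unequal contamination could produce spurious pathways. Before sequencing, we will measure O4 on live, nucleated singlets in a pilot eluate from each housing condition. Anti-O4 bead depletion before astrocyte selection removes most of that signal, but myelin pathways will stay provisional until their transcripts are localized to astrocytes. We will deplete all samples if O4-positive cells are frequent or differ by condition, and retain the design if they are rare in both.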